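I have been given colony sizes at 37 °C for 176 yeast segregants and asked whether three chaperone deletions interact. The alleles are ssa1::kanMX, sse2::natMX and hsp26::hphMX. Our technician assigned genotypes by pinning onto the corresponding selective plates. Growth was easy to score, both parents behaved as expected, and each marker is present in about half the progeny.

Can I use these plate calls? I would want PCR on every segregant at a locus scored through dsdAMX, because D-serine growth can misclassify progeny while controls and ratios look fine. Here, though, the three selections are G418, nourseothricin and hygromycin, and no genotype depends on D-serine. Plate scoring is appropriate, with just the ordinary PCR spot-check of about 30 strains across the classes. I will take the technician's assignments and fit log colony size against the three deletions and their interactions.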